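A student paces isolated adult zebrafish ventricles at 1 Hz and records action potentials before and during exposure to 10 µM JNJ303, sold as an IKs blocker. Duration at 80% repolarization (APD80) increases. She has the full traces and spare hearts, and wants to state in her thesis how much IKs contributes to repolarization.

**Does the prolongation measure IKs?**

No. JNJ303 barely blocks zebrafish Kv7.1/KCNE1 (IC50 above 100 µM), so the effect is probably off-target.

**What should she calculate?**

She should calculate APD80 − APD25 for each heart, before and after treatment. This interval between 25% and 80% repolarization should lengthen with IKs block. With JNJ303, expect an early delay instead.

**Which experiment comes next?**

She should block IKr with 10 µM E4031 for 30 minutes, confirm stability, and add JNJ303 on top. An IKs effect should grow as reserve shrinks. Expect no detectable growth with JNJ303.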